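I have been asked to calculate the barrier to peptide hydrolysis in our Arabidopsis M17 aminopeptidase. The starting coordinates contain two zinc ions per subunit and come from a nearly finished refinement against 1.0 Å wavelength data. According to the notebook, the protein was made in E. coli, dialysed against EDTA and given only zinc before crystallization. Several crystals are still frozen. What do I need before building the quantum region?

My barrier depends on the element, which nobody has measured. Manganese from E. coli can persist at both sites through this treatment, refine acceptably as zinc and give strong anomalous peaks near 1 Å. Its frequency is unknown, so I must check our crystals before refinement is finalized.

I will request fluorescence after back-soaking (Mn 5.90 keV, Zn 8.64 keV), plus anomalous maps from one crystal at 0.98 and 1.305 Å, across the zinc edge. At the longer wavelength, zinc peaks should drop to a fifth, while manganese peaks should grow roughly 1.6-fold. I will build with whichever element both measurements support.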